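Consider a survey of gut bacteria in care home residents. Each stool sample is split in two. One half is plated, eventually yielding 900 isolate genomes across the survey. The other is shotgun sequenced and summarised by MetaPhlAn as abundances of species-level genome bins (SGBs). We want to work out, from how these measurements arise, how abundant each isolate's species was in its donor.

A hasty lookup by nearest reference could give every isolate in a bin a false zero or another bin's abundance. To see why, define two labels for a genome g.

Let A(g) be its best FastANI match among SGB centroids, above 94% identity and 30% aligned fraction. Let M(g) be the SGB that MetaPhlAn reports from its reads. A depends on all shared sequence, while M depends on marker genes, so even a common database release cannot force A(g) = M(g).

The donor's table was generated by M, so the row we need is M(g). We obtain it by imitating the measurement: simulate reads from g alone, at tenfold coverage and the survey's read length, then profile with identical software, database and settings.

Close relatives share markers, so they can disagree together, however high their identity. We therefore sample every bin, with three to five random genomes as an untested starting point. A unanimous alternative relabels the bin, and mixed answers require profiling every member.

Since M does not require A, it also labels genomes that fail the cutoffs. Only those lacking both labels are excluded.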